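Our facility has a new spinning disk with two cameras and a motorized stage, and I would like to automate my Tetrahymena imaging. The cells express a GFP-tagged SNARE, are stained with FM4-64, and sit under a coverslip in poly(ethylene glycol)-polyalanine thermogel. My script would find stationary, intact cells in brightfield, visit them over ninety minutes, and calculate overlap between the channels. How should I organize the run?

Add a dye inspection step and divide the run among fresh slides. Your script would accept intact cells containing apparent multivesicular phagosomes, which can arise during immobilization and take up FM4-64. They are particularly associated with polyethylene oxide, but thermogel mounts need screening too. Counting them as endosomes could lower overlap if they lack the SNARE, or raise it if they carry it or autofluoresce.

First, revisit positions on a trial slide to learn when cells commonly show stained, phagosome-sized compartments containing smaller vesicles. End future runs before that age. Write a rejection rule that spares normal food vacuoles and posterior clusters of endosomes.

At each position, take a quick preview through the cell in the dye channel alone. Trigger a simultaneous two-color plane only if there are few or no multivesicular bodies. Otherwise skip the whole cell, since its other trafficking may be disturbed. Threshold each channel and divide its intensity in the shared mask by that in its own mask.

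This artifact has only been described qualitatively, so log mount age and check whether rejections or overlap drift with it.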